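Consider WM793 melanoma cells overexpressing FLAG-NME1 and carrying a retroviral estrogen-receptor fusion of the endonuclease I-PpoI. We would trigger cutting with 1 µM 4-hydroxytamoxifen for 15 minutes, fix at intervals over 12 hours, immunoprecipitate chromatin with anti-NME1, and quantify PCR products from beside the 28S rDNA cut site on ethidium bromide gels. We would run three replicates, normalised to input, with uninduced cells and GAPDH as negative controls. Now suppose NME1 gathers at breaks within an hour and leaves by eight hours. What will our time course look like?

We expect a pulse, since more NME1 beside the break means more flanking DNA in the precipitate and a brighter PCR band.

We might ask whether the antibody could distort that shape, by recognising another protein or by losing access to NME1 inside a repair complex. Ordinary nonspecific binding would be shared by the uninduced cells and would simply add background. To shift the timing, a cross-reacting protein would itself have to gather at breaks on a different schedule, in amounts rivalling overexpressed NME1. To erase the peak, the epitopes would have to be hidden on nearly every recruited molecule, although NME1 forms hexamers that display several copies. We have no reason to expect either, and partial masking would mainly lower the peak.

We should therefore see the input-normalised 28S signal rise above the uninduced level within the first hour, decline to baseline by about eight hours, and remain there at twelve. GAPDH and the uninduced samples should stay low and flat throughout.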